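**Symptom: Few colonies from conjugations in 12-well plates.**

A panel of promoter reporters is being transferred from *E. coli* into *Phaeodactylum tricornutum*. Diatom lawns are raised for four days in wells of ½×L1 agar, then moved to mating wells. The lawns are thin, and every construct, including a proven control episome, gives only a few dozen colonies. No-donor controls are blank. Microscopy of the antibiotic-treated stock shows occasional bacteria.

**Likely cause:** The growth wells lack LB. Mineral agar seems sufficient for an alga, but four days with 5% LB yields roughly double the diatoms, and each is about twice as likely to give an exconjugant. Supplying LB only at mating misses these gains. A sparse bacterial population does not cancel them.

**Remedy:**

1. Fill the wells with ½×L1, 1% agar and 5% LB, and use the same wells for growth and mating.
2. Seed 4 × 10⁷ diatoms per well one day ahead. Halve this for each additional day, down to 5 × 10⁶ for four days. Keep them lit at 18°C.
3. Confirm under the microscope that bacteria remain scarce.
4. Overlay with 50 µL of hundredfold-concentrated donor, dry, and hold at 30°C in darkness for 90 minutes.
5. Allow two days of recovery, then select. A well should give around 200 colonies.

**If yields stay low:** The benefit is known from a single strain, so test yours on both media with equal cell numbers. If bacteria overrun the lawns, reduce them first.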